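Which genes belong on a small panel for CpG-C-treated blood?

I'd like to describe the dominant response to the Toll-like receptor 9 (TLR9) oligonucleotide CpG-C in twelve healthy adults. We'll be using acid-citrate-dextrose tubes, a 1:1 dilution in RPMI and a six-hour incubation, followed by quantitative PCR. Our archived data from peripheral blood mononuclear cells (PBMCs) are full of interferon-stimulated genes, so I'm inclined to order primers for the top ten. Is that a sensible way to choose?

Best answer: That panel could miss the main response entirely. CpG-C induces interferon genes in PBMCs, but in healthy adult blood under your conditions it induces mainly IL-1/NF-κB inflammatory genes, and no interferon signature is evident. Results are mixed across laboratories, so let a small experiment of your own choose the panel.

Start with primers for IFIT1 and MX1, which report interferon, and IL1B, which reports inflammation, plus your reference gene. Bleed two or three of your volunteers and prepare both diluted blood and PBMCs from each draw. Archived PBMC data cannot replace these matched wells, because they won't show that today's reagent works in today's donors.

For each preparation, set up three CpG-C doses, medium alone and R848. The last is a small-molecule TLR7/8 agonist that induces interferon genes in such blood. Harvest at six hours and express every gene relative to the same donor's corresponding medium well. Treat twofold as a rise, and keep the two programs apart when scoring. Rule out endotoxin before attributing higher IL1B to CpG-C.

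Then read the interferon genes in this order.

1. Did R848 raise them in blood? If it didn't, fix the assay first. Adding recombinant IFN-α tells you whether the cells can respond to interferon.

2. Did CpG-C raise them in blood? If so, go ahead at an effective dose and keep them on the panel.

3. Did CpG-C fail in PBMCs as well as blood? Then look into your stock, dose and delivery.

4. Did it work in PBMCs alone? Then don't expect interferon from it in your blood setup. For a study of TLR9-driven interferon, try PBMCs first, or pilot a different anticoagulant or later time point to see whether either helps. R837 and R848 supply interferon responses in blood, but neither tests TLR9.

Your question is what dominates in blood, so if that fourth outcome comes with a real IL1B rise, build the panel around inflammatory genes and retain IFIT1 and MX1 for comparison.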